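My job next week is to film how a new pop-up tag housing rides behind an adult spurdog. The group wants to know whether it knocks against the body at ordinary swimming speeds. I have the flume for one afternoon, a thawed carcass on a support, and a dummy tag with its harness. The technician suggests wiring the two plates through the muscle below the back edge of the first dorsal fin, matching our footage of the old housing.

That position would worry me on a shark carrying a tag for a year, because months of towing can draw wires out through the muscle. Such deployments call for a front wire in the cartilage at the foot of the fin spine. Here the load lasts a few hours on a carcass, so there is no time for that slow migration. I will use the technician's position, which also keeps the films comparable, give the harness a tug to check that it is fastened, and start the camera.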